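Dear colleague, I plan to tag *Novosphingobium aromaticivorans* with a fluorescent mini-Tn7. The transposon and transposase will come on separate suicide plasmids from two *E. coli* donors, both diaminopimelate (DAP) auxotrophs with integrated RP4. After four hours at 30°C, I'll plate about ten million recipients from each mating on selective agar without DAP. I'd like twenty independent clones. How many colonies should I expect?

Most people would fear donor overgrowth, but your donors can't grow without DAP. I'd look harder at your reliance on a delivery method just because its parts list is complete. Having every required function doesn't tell you how often the whole process succeeds in a given host, and when success is rare, a modest sample may contain no events at all.

Your rare event is insertion, and your sample is ten million cells. Triparental yields in this species are erratic, and can be as low as about one per ten million recipients. You might get hundreds of colonies, but you might get one or none, and then discard a perfectly good construct. In wild-type *Rhodobacter sphaeroides*, the same arrangement can fail altogether.

In both species, recovery improves when you add a conjugal helper strain, even though the donors already carry RP4. Nobody knows why. Use a DAP-dependent strain with pEVS104 from the start. Adjust washed cultures to OD600 3, then mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Spot on DAP agar for your four hours. Run several matings, plate the concentrated remainder as well as dilutions, and count viable recipients to get your own frequency. If clones are still scarce, consider expressing tnsABCD beforehand from a curable plasmid in the recipient. That helps substantially in *R. sphaeroides*, but would be an experiment in your organism.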